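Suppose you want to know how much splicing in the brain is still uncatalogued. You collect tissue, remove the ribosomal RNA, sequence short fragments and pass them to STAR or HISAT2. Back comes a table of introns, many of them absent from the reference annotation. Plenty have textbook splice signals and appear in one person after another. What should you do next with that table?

Remember that each intron is an aligner's inference. Give it an unspliced repeat read with a few mismatches, and it may jump to a similar copy nearby. The motif, overhang and recurrence can all look perfect. In brain, expect this to affect around one spliced alignment in fifteen after depletion, against one in a hundred after poly(A) selection. So before assembling or interpreting anything, run EASTR. It asks whether both ends of a junction look alike and have multiple genomic copies. Remove the flagged alignments, recount, and treat survivors as candidates.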